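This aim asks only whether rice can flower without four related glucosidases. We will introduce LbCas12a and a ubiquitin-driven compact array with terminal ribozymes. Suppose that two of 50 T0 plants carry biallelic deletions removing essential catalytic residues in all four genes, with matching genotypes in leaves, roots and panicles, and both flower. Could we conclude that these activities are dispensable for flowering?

Chimerism is the standard worry, but agreement across tissues addresses it. I also notice a pared-down tool, and such tools can finish the job less often than their capabilities suggest. In rice, compact arrays can yield far fewer full knockouts than a dedicated Pol II cassette with ribozymes around every crRNA. That gap is unexplained and differs among labs, so anyone needing high yields should check it.

It could mislead you, however, only if your argument depended on how often knockouts appear. Yours rests on verified plants that flower, and their rarity cannot undo that observation. You could conclude that the four activities are dispensable for flowering under your conditions. Proceed with the construct as written.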